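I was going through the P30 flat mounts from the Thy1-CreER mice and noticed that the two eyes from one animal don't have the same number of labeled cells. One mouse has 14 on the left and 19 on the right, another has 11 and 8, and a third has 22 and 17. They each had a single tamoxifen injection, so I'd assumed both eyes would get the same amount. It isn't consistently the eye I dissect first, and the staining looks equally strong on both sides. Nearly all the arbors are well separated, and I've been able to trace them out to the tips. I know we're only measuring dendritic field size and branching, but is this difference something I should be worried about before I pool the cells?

No, those differences are what you'd expect by chance, and you can go ahead and pool the cells. Both eyes see essentially the same tamoxifen dose, but that only sets the probability that each cell recombines. When a handful of cells are labeled out of many thousands, the count varies roughly as a Poisson process, with a standard deviation near the square root of the mean.

For your three mice, the typical chance difference between eyes is about four to six cells, and you saw five, three and five. Equal staining, no link to dissection order and arbors you can trace to the tips all suggest that the preparations are sound. The number of labeled cells also shouldn't affect the size or branching of a well-isolated arbor.

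A few habits will make the pooled analysis stronger:

1. Keep the mouse and eye recorded for every cell. Cells from one animal aren't independent, so compare groups using per-mouse summaries or a mixed model with mouse as a random effect. Those three mice give you 91 cells, but three biological replicates.

2. Sort cells by type before comparing them. Thy1 drivers label several ganglion cell types with very different arbors, so a chance shift in the mix can look like a change in morphology. Stratification depth helps here, with ChAT bands as landmarks if you have that stain.

3. Note each cell's distance from the optic disc, and its quadrant if you kept orientation, because field size varies with retinal position for some types.

4. Apply one exclusion rule throughout for arbors that overlap or run into a relief cut, and record how many you drop. Large arbors are the likeliest to be excluded, which can pull the average size down.

There's no need to change the injection or match cell numbers between eyes. About 10 to 20 separable cells per retina is a very good density for tracing, so keep the dose as it is.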